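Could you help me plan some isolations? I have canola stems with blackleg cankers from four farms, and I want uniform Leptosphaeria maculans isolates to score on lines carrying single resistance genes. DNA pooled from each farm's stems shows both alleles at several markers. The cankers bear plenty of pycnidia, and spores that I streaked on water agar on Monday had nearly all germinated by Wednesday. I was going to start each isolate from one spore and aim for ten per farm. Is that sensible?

Yes, go ahead with single spores. They become a poor starting point when the organism grows only inside a living host and a lone spore rarely establishes infection. That is the difficulty in clubroot, where it is better to use all the resting spores from one intact, washed host cell and then verify that the isolate is nearly pure. Your spores germinate on agar, so you can choose one that is already growing and raise a colony without any plant. Blackleg also has no equivalent spore-packed host cell to pick.

1. Surface-sterilize pieces of canker, rinse them in sterile water and keep them on damp sterile paper until the pycnidia ooze. Use a separate stem for each planned isolate, and include a few spares.
2. Lift the ooze from one pycnidium into sterile water, dilute it and spread it thinly on water agar. Add an antibacterial agent if bacteria are troublesome.
3. Incubate at room temperature and inspect daily. Under the microscope, find a germinating spore that lies well apart from its neighbors, and confirm that the germ tubes come from only one spore.
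4. Cut out that spore on a tiny agar block and move it to V8 agar. Repeat the isolation if another spore or hypha might have come with it.
5. Grow the colony under light until it sporulates. Confirm the species, since Leptosphaeria biglobosa can occupy the same stems.
6. Run your markers. This fungus is haploid, so each single-copy marker should show one allele. Re-isolate any culture that shows two.
7. Store a stock of each isolate, then score it on your resistance lines with replication, a susceptible control and reference isolates.

Report the isolates separately for each farm, because one cannot represent a field. Ten will give a first view of the common races, although rare ones may be missed.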